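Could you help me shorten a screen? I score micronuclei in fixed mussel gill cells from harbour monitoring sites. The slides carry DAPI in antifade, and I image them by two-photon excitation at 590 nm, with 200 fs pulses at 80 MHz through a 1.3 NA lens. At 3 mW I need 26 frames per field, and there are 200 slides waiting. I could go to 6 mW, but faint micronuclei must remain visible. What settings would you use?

Try 6 mW with about eight frames, and expect roughly the same bleaching per finished image as you have now.

The usual estimate, with signal squared and bleaching cubed, predicts eight times faster fading and twice the loss per image. Bleaching exponents do not carry over between dyes, though. Mounted DAPI in your regime appears to have a bleaching exponent b between 1 and 2, with a signal exponent s around 1.7. Doubling power then speeds fading by 2^b, or 2–4 times, while each frame gives about 3.2 times the signal. At equal counts, bleaching changes by 2^(b−s), or about 0.6–1.2 times. Budget for 1.2.

That is a calculation from limited evidence, so confirm it before starting the screen.

1. Set aside gill slides with your usual stain and mountant, because the dye's surroundings alter its behaviour.
2. Step up the power, measured at the specimen, and record signal per frame, S. Obtain s from the straight part of a log–log plot. If the curve flattens, drop back to low power. Signal that returns was saturated, and signal that stays low was bleached. Saturation may appear above roughly 7 mW and makes extra power less worthwhile.
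3. Follow fading on untouched fields at 3, 4.5 and 6 mW, correcting for laser drift. Fit each rate per frame, k, taking the initial slope for any nonexponential curve. Plot log k against log power to get b.
4. Calculate k/S at each power to see what a detected photon costs. Pick the quickest setting whose loss you can accept, using 1 − exp(−kN) for N frames of exponential decay.
5. Take finished images at matched counts and check brightness, nuclear structure and micronucleus scores.

Measure again for another wavelength, comparing decays without normalising them, since a faster-fading setting may stay brighter for many frames. Do not carry these figures over to live cells, other dyes, other mountants or different pulses.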